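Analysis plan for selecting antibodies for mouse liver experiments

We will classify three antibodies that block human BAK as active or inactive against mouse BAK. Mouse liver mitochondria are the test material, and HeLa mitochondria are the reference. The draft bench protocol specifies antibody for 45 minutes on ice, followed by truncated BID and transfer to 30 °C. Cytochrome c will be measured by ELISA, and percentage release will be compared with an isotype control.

The antibodies' only chance to bind ahead of BID is on ice. Slow association with mouse BAK could thus be scored as inactivity, because activation would overtake binding.

We will therefore base classification on an added arm in which mitochondria from each species spend those 45 minutes with antibody at 30 °C before receiving BID. Equally warmed samples without BID, with and without antibody, will define background. Negatives from ice alone will count as unresolved. Since the precedent is limited to the antibody 14G6, native gel shifts will test whether any gained protection accompanies gained binding.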